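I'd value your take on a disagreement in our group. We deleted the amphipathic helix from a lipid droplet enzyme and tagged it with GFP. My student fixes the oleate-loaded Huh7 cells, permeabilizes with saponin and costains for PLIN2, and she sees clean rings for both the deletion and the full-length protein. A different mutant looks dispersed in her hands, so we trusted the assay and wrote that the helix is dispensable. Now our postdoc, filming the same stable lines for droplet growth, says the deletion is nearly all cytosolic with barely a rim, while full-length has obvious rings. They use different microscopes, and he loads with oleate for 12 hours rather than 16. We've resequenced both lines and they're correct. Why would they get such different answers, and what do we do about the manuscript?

Most likely both observations are real, and saponin is washing out the deletion's cytosolic pool, exposing a small droplet-bound fraction as clean rings. Live imaging shows the whole population, so the helix probably contributes substantially to targeting. The dispersed mutant doesn't validate the assay, because equally defective constructs can look quite different once fixed.

The effect varies between proteins, and processing can also erase real targeting, so I'd test this with both lines, one oleate batch and one microscope.

1. Image cells live, then the same fields after 4% formaldehyde for 15 minutes, and again after saponin, with identical settings. If the cytosol fades while the rims persist, it's extraction. If the rims actually brighten, fixation or processing is driving protein onto droplets.
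2. Compare 12 and 16 hours of oleate live, in case the deletion is just recruited late.
3. If neither explains it, image one dish on both microscopes, since poorer sectioning can hide rims, and blot for GFP to check for cleavage.

Hold the claim that the helix is dispensable, and tell the editor if you've already submitted. Measure the droplets' share of total GFP live, in 20 to 30 cells per construct, matched for expression and droplet content, across three experiments. Make masks from a far-red droplet dye, widened to include the rims, and divide GFP inside them by whole-cell GFP after subtracting background, avoiding saturation. Compare with full-length, using free GFP as the baseline. Droplet flotation would give you an independent check. If the difference holds, write that the helix is needed for efficient targeting, adding that weak binding persists if the deletion exceeds that baseline. Recheck live any other mutants scored only after saponin, including the dispersed one.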